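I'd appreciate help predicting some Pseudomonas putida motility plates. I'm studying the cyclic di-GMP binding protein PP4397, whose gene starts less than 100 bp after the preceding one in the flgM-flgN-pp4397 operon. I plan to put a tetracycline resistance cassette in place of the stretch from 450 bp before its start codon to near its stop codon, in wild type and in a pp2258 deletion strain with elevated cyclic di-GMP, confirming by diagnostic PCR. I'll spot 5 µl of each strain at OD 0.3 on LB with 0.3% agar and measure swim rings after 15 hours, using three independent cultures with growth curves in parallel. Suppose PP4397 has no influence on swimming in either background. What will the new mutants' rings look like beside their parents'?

The comparison assumes that each mutant differs from its parent only in PP4397, so the deletion boundaries need checking. The replacement begins 450 bp before the pp4397 start codon, while the gap to flgN is less than 100 bp. It therefore removes more than 350 bp from the end of flgN. FlgN proteins are only about 140 to 160 residues long, so most of that coding sequence will be lost. The flgM coding sequence probably survives, but the new strains will effectively be flgN pp4397 double mutants.

FlgN is the export chaperone for the hook–filament junction proteins FlgK and FlgL. Without efficient delivery of these, flagellin cannot assemble properly on the hook, and cells make few functional flagella. A short amino-terminal remnant is unlikely to supply that activity. This defect does not cancel in either comparison, because both parents retain flgN. Diagnostic PCR will simply confirm that the planned replacement was made.

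The cassette could also impose a growth cost, but that would have to be substantial to shrink rings markedly, and the parallel curves would reveal it. Normal growth would give no reassurance about flagellar assembly.

Even if PP4397 has no influence on swimming, both new mutants should therefore give much smaller rings than their parents, possibly little more than growth at the inoculation spot after 15 hours. The contrast should be clearest in the wild-type background, since elevated cyclic di-GMP is likely already to restrict the pp2258 parent. The result could easily be misread as showing that PP4397 promotes motility. The better design is an in-frame, preferably unmarked deletion within pp4397 that leaves flgN intact, which should give parental rings under the stated assumption. If the original strains are made, supplying flgN alone should restore swimming, whereas supplying pp4397 alone should not.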